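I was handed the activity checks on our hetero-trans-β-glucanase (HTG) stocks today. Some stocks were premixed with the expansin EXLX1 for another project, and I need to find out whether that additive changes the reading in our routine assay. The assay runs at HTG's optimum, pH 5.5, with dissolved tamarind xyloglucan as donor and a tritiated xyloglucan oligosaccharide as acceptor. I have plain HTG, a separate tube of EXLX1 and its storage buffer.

An expansin's boost to an enzyme acting on insoluble cellulose depends on pH and can disappear at the enzyme's optimum. If I were asking whether EXLX1 helps HTG work on paper, I would therefore compare it with buffer at 4.5, 5.5, 6.0 and 6.8.

My donor, though, is dissolved xyloglucan. These tubes contain no packed cellulose for expansin to open up, so there is no gain in accessibility for the choice of pH to hide. The ordinary comparison at 5.5 answers the question.

1. I will mix a larger, unlabelled mock reaction and confirm that it reads 5.5 with the storage buffers included.
2. I will run a short time course with plain HTG and choose a dose and duration within the linear range.
3. I will set up four reactions with EXLX1 at the concentration the premixed stocks would contribute, and four with the same volume of storage buffer. HTG, donor, acceptor and carrier albumin will be identical throughout.
4. I will include inactivated-HTG blanks for both groups, plus EXLX1 alone in case that preparation has activity of its own.
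5. After incubation at 22°C, I will stop the reactions with formic acid, separate labelled polymer from free acceptor by our routine procedure, and count it.
6. I will subtract the blanks, divide by time, and report the difference and ratio between groups with confidence intervals.

I expect the rates to agree. If the interval for the difference lies within our usual assay tolerance, I will record that EXLX1 does not disturb this assay and go on to measure the stocks. If they disagree, I will look first at buffer matching and impurities in the expansin.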